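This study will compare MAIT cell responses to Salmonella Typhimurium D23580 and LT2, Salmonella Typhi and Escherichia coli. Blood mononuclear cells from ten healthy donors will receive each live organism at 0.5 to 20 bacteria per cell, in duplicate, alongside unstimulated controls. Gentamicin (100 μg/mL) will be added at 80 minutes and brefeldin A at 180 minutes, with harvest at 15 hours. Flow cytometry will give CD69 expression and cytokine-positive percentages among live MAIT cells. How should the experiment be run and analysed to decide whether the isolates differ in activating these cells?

Consider first what the bacteria experience. Growth phase affects their invasiveness and metabolite output, and they keep dividing until gentamicin arrives. A severalfold difference in effective dose could mimic an isolate difference, but matched cultures and brief, equal waits should keep it well below your fortyfold range.

A monocyte then has three hours to load and export MR1 before brefeldin A restricts trafficking. That is enough for early recognition, although you will largely miss later IL-12 and IL-18 effects. Salmonella may also kill the monocyte, which could lower responses at high doses but is much less likely to dominate low ones.

The responding MAIT cell lowers its surface T cell receptor and retains new CD69 behind the brefeldin block. Surface CD69 will therefore understate activation, and tight gates could lose the strongest responders. Both are manageable during staining.

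Your design can answer the question. Grow all organisms to the same phase in the same medium, confirm gentamicin susceptibility, plate the inocula and infect in antibiotic-free medium. Gate generously on live CD3, Vα7.2 and CD161-positive cells, track their recovery, and stain CD69 with the cytokines after permeabilisation. Add MR1-blocked wells and an early monocyte viability check. Average duplicates, subtract each donor's background, and compare curves against measured dose in a mixed model with donor as a random effect. A consistent separation at subsaturating doses, with comparable viability and MAIT recovery, would show that the isolates differ in early MAIT activation.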